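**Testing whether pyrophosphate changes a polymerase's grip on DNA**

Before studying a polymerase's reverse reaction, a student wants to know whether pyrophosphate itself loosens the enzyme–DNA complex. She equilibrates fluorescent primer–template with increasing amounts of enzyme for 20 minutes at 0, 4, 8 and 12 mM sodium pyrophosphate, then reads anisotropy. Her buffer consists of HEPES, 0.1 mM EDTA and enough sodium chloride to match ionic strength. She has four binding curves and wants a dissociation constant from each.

Pyrophosphate above roughly 5 mM precipitates when magnesium is present at ordinary assay levels. Such experiments must be started by adding the metal and completed within about 30 seconds. This buffer contains no magnesium, however, and sodium pyrophosphate is soluble at 12 mM, so the long incubation is appropriate. Convert anisotropy to fraction bound and fit each curve to f = [E]/(Kd + [E]), using the quadratic binding equation if the DNA concentration is not well below Kd. Compare all four constants and their confidence intervals, taking the pyrophosphate concentrations at face value.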